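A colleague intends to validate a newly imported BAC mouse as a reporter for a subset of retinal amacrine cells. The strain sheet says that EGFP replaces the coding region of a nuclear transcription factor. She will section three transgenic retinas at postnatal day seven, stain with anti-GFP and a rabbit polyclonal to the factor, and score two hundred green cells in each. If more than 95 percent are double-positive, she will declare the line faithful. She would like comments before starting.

The weakness of this plan is that an unfaithful line could pass. BAC reporters described as replacements can keep a short native fragment in frame with GFP. If the antibody recognizes that fusion, green cells stain whether or not they express the native gene, and scoring more of them won't help. This happens with the GENSAT Lhx4::EGFP line and a rabbit anti-LHX4 polyclonal, which makes her pairing worth checking.

The most useful addition is to sequence the junction before counting. She should amplify it with primers in the 5′ untranslated region and GFP, then compare any retained residues with the immunogen. The strain sheet cannot settle this.

She also needs nontransgenic littermates, stained alongside the transgenics with anti-GFP omitted. Factor staining that fills green cytoplasm and dendrites would be a warning. Purely nuclear staining would not exclude a fusion that is itself nuclear. Where an overexpressed fusion dominates the image, higher gain can reveal native staining nearby. She can confirm recognition by expressing the fusion and plain GFP separately in other cells and staining both.

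In the meantime, she can assess the line this way.

1. Choose an independent amacrine marker, M, and account for other retinal cells it labels.
2. Stain nontransgenics for M and the factor, and age-matched transgenics for M and GFP.
3. Calculate composition, N(X+ and M+)/N(X+), and coverage, N(X+ and M+)/N(M+), with X as the factor or GFP respectively.
4. Compare both at day seven and a second age, preferably across a change in native expression.

Even a fusion reporter can match within about five percentage points, so finding a fusion need not mean abandoning the mice. A match would support population agreement, without verifying individual cells.

My recommendation is to proceed with sequencing and the marker comparison, reserving the 95 percent criterion until the antibody is known to ignore the reporter.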